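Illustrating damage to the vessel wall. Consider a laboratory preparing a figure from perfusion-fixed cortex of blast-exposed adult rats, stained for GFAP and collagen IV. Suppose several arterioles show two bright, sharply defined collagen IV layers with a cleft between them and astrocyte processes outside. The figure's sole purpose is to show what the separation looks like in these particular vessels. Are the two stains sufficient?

They are. The demands on a stain depend on the claim it must support.

Collagen IV causes trouble when it defines the population of vessels for a coverage measurement. In perfusion-fixed cortex from healthy or injured adult rats, GFAP-rich segments very often stain poorly for it, even after pepsin, and fall outside the mask. Such measurements need an independent vessel label to establish continuity.

This figure, however, describes individual walls whose layers are plainly visible. It estimates neither coverage nor the frequency of damage, so unstained segments elsewhere cannot alter its message.

Acquire a z-stack through each arteriole. Present single optical planes with an orthogonal view, since a projection can superimpose the layers. Show the channels separately and merged, mark the cleft, and add a scale bar. A sham vessel of similar caliber, imaged with the same settings, helps orient the reader. In the legend, identify the vessels as selected examples and note any unstained stretches simply as gaps in staining.

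The laboratory should prepare the figure with the two stains it has.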